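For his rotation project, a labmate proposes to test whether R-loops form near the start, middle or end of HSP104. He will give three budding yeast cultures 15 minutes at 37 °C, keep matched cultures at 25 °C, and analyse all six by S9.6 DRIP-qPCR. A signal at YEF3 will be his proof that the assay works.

YEF3 can look perfect while DRIP shows no induction at HSP104. My money is on hybrids being there anyway, since tagged RNase H1 becomes enriched at the gene after this very shift. He should measure that by R-ChIP, fixing the cells, pulling down the enzyme and using his three amplicons.

Enzyme occupancy alone won't settle my bet. Alongside the 25 °C samples and empty vector, he needs a tagged hybrid-binding-deficient enzyme to expose nonspecific crosslinking. I'd approve the project with that change, counting only rises that exceed both construct controls.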